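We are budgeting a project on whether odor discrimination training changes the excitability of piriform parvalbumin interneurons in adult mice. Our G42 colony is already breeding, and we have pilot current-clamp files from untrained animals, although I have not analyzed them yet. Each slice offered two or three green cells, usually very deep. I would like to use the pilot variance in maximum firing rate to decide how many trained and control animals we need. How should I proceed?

Settle which cells you are sampling before calculating animal numbers. When a line labels so few cells in an unusual position, it may be marking a different type. In piriform cortex, expect G42 cells to adapt, with resistance around 450 MΩ, spikes about 1 ms wide and maximum rates near 70 Hz. Local PV cells fire nearly three times faster. You could therefore design a well-powered experiment on the wrong population.

1. Compare G42 density and depth with parvalbumin staining or a PV-Cre reporter in matching sections.

2. Check resistance in your pilot files and set increments to the desired voltage change divided by that resistance. Around 450 MΩ, choose 5–10 pA for passive responses and about 10 pA approaching rheobase. A 20 kHz sampling rate handles the broad spikes, but raise it for fast-spiking controls.

3. Include neocortical green cells from the same slices. Normal fast spiking there argues against damage as the reason for slow piriform firing.

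4. Collect a piriform PV-Cre benchmark. For every cell, extract resistance, time constant, rheobase, half-width, maximum rate, sag, last/first interspike interval ratio and interval variability. Subtract each feature's overall mean, divide by its standard deviation, and run Ward's clustering. A separate G42 cluster means that line cannot stand in for PV cells.

5. Confirm parvalbumin by staining. Nearly all piriform PV-Cre cells should be positive, whereas the status of piriform G42 cells is unresolved.

6. Calculate sample size from the validated population, using the variation between animals and the smallest training effect you care about.

I would budget for PV-Cre mice now. The figures above rest on a small amount of juvenile data, and sparse labeling alone proves nothing, so let your own adult recordings make the final decision.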